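A biochemist who deletes part of a protein complex and finds its activity intact naturally assumes that the part was unnecessary. Yet the purified complex may have fallen apart, its freed subunits regrouping into normal pairs that possibly do the work. The wider difficulty is that a preparation can become something else before anyone measures it.

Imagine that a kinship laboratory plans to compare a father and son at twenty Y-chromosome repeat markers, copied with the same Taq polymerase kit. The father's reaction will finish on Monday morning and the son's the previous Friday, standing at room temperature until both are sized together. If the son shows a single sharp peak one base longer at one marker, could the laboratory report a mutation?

The son's sample spends three days among active ingredients, time enough for a later form to displace the first. His copied DNA, like the purified complex, would be trusted on the strength of how it was prepared. The mechanisms differ, but a change in the tube could again be mistaken for biology.

Taq normally adds one untemplated A to its products, and probably can go on to add a second base. At susceptible markers the longer product can wholly replace the true one over a weekend, leaving no telltale double peak. It forms even at 4°C, and generous polymerase favours it. Before reporting anything, reamplify the son's DNA and size it immediately, freezing the remainder at −20°C. A real mutation should still be there.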